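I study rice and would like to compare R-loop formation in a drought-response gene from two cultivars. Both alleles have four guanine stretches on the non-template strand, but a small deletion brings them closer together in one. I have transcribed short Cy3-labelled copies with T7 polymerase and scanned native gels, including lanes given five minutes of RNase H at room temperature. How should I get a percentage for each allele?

Most people count what RNase H removes, which overlooks any R-loop that survives. Your displaced strands may fold into G-quadruplexes, and the deletion could shorten their loops, increasing stability and resistance to such a light digest. You could mistake poorer digestion for lower formation.

Start by identifying the shifts, of which you can expect two. Transcribe each allele with 1 mM ITP plus 4 mM GMP replacing GTP, which should prevent both. Repeat with 7-deaza-GTP plus GMP, which should prevent only the upper one. Alongside, load untranscribed DNA slowly cooled from 95 °C in 100 mM KCl and 40% PEG-200 to locate quadruplex alone. Set aside bands that run there or still form with ITP.

Then measure directly excited Cy3 in the enzyme-free lane. Your percentage is 100 times the sum of the two verified bands, divided by the entire lane's signal.

Protection has not appeared in every laboratory, so test both alleles by sampling digests over time at 25 °C and 37 °C next to the folded marker.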